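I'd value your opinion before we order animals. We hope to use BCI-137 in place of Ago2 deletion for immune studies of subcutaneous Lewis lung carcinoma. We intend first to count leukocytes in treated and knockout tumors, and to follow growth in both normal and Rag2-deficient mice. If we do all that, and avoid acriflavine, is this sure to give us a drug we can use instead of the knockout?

No. Your plan will show whether BCI-137 matches the deletion on those two measures, but the compound may fail.

The precaution is well founded. In your model, deleting Ago2 gives about three times as many leukocytes, and its growth benefit requires adaptive immunity. Acriflavine at 12.5 mg/kg gives a similar benefit while leaving about half as many leukocytes as vehicle, and it works in hosts without T or B cells. Not every lab gets the same results, and the behavior of one compound cannot clear or condemn another.

BCI-137 is a reasonable candidate, though a shared immune mechanism is unproven. In KP lung cancer tumors, 100 mg/kg is ineffective alone and lowers burden by roughly a third with anti-PD-1, well short of deletion. Be prepared for little effect from the drug alone in yours.

I would proceed as follows:

1. Confirm that the compound inhibits RNA interference in a reporter assay.
2. Choose a tolerated dose and see whether it slows wild-type tumors. Steady body weight does not rule out immune suppression.
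3. Check that any benefit vanishes in knockout tumors and returns with Ago2 re-expression. Acriflavine passes this step too, so the next two carry the decision.
4. Harvest vehicle, drug and knockout tumors side by side, around treatment day five and again about 17 days after implantation. Express CD45+ counts per milligram so that tumor size does not drive the comparison.
5. Run drug against vehicle, and knockout against wild type, in each host strain. A benefit that depends on adaptive immunity will be present in normal mice and lost in Rag2-deficient ones.

Order the animals and keep the knockout line going. Adopt BCI-137 if it matches deletion in both steps 4 and 5. If it misses either, or has no growth effect to test, do the immune studies with the deletion.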